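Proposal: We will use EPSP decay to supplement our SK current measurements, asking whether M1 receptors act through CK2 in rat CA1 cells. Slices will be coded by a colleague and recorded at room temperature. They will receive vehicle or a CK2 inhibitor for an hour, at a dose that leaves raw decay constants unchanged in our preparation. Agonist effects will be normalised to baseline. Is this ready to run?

Review: Bias in fitting the decays is an obvious concern, but the coding deals with it. More interesting is the use of one inhibitor on a composite response, where an action on a neighbouring process can be mistaken for the intended one. Smad6, used to inhibit BMP signalling in sea urchin embryos, also suppresses Nodal signalling at higher doses, exaggerating BMP's apparent role in patterning.

CK2 inhibitors can likewise prolong EPSPs independently of SK, leaving an agonist little scope even though it still inhibits the channels. Results differ between laboratories, so each should check its own preparation. But the masking requires a lengthened baseline, and at your dose raw decay is unchanged. Normalisation therefore has no shift to hide.

Go ahead. Compare the normalised slowing between groups, and report it as supporting evidence beside the SK currents.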